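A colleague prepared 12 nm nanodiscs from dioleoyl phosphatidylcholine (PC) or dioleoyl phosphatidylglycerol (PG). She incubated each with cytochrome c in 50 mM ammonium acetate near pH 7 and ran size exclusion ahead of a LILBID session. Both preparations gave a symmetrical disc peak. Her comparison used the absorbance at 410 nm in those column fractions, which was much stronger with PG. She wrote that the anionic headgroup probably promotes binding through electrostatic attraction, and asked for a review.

The signal at 410 nm comes from the heme of cytochrome c travelling with intact discs in solution. This basic protein meets the exposed face of the bilayer, where the headgroups are.

An argument from charge does mislead when one predicts how many lipids remain on scaffold monomers after LILBID disrupts the discs. There, dioleoyl PC, PG and phosphatidylserine give nearly equal counts. Retention falls with smaller scaffolds or short saturated PG, while PC stays high. Her measurement, however, was made before any laser pulse and counts no scaffold adducts. The ordinary electrostatic reading is appropriate, and she can finish the binding analysis as usual.

1. Confirm that both incubations contained the same concentrations of discs and cytochrome c, since unequal loading would change the signal.

2. Run cytochrome c alone through the same column. It should elute after the discs, showing that free protein does not account for the early heme signal.

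3. Run each kind of disc alone and subtract its 410 nm trace, which removes background from scattering.

4. Integrate the corrected traces and calculate the co-eluting fraction as the heme area under the disc peak divided by the total heme area. Check that total recovery is similar, because basic proteins can stick to columns at low salt.

5. Repeat with more salt in both the sample and the running buffer. Screening the charges should reduce co-elution with PG if attraction between them drives binding.

6. Repeat with independent preparations and report the variation. Describe the result as relative association, because some complexes can dissociate during the run.

Her lipids already have matching chains, so the headgroup is the relevant difference. She has no reason to change chains or disc size, and her interpretation can stand while she completes these routine controls.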